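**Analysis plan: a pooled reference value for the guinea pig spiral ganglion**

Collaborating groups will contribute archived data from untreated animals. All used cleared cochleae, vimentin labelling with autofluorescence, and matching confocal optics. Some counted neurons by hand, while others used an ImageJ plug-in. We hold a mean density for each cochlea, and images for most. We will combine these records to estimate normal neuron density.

Before averaging, we will ask every ITCN user for their download source and threshold. The official ImageJ version reportedly offers no threshold control and uses 0.0, yielding around 1.6 times the manual count, so direct pooling would inflate the reference value.

Affected images will be reanalysed at 0.1 in the UC Santa Barbara version. Where none survive, cochlear means obtained at 0.0 will be multiplied by 0.63 and flagged. Because that factor is weakly established, we will substitute each group's manual-to-automated ratio wherever blind counts of identical areas across all turns are possible.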